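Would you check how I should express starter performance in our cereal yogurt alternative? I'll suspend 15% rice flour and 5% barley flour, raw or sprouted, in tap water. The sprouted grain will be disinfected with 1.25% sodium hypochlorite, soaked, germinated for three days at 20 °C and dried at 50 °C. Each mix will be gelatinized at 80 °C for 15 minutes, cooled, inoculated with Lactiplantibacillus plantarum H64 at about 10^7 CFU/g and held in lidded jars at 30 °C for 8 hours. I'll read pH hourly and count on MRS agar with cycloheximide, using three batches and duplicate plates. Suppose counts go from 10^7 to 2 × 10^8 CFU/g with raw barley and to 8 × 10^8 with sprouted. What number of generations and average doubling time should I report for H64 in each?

I'd report about 4.3 generations and an average doubling time of 1.85 hours (111 minutes) with raw barley, and about 6.3 generations and 1.27 hours (76 minutes) with sprouted barley.

The number of generations is log₂ of the final count divided by the starting count. Your increases are 20-fold and 80-fold, giving 4.32 and 6.32, and dividing eight hours by each gives the doubling time.

Can we credit all those colonies to H64, though? Germination can build up native lactic acid bacteria even after disinfection, drying at 50 °C won't remove them, and they would grow on MRS with cycloheximide. But your gelatinization comes afterwards, and 15 minutes at 80 °C in a wet slurry will kill them very effectively. Bacillus spores can survive, but they should start orders of magnitude below your inoculum and then face a rapidly acidifying mix. They are very unlikely to contribute appreciably to MRS counts above 10^8 CFU/g within eight hours, so I'm comfortable attributing the growth to H64.

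Calculate the values for each batch after averaging its duplicate plates, then give the mean and standard deviation of the three batches. Label the doubling times as averages over 0–8 hours, since they include any lag and late slowing. Alongside the pH curves, you can then say that H64 completed two more generations with sprouted barley, reaching a fourfold higher count.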